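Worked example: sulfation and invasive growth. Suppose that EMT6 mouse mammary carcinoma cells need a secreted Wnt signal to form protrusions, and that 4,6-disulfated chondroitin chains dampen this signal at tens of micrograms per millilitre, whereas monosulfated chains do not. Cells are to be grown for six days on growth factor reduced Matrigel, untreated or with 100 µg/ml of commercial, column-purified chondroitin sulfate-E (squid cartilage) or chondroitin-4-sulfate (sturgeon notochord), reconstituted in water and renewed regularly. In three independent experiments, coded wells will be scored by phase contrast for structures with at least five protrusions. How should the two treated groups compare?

The two preparations come from different animals, so they could differ in their trace impurities as well as their sulfation. Might something carried over from squid cartilage determine the result? The likely residues after column purification are salts, peptide remnants and small amounts of other glycosaminoglycans. An impurity at roughly 1% would reach about 1 µg/ml, so it would have to be potent to matter. To overturn the prediction, it would also have to restore protrusions in cells whose required Wnt signal was being suppressed, and nothing here suggests such an activity. Chondroitin sulfate-E, meanwhile, is supplied at or above its effective range and is regularly renewed. It is sufficient to produce the effect.

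The prediction therefore follows from the sulfation patterns. Chondroitin sulfate-E is rich in 4,6-disulfated units and will dampen the Wnt signal. Chondroitin-4-sulfate is predominantly monosulfated and should leave the signal intact at the same mass concentration. Both groups share the matrix and solvent, and coding the wells keeps expectations out of the scoring.

After six days, the chondroitin sulfate-E wells should contain a clearly smaller proportion of structures with five or more protrusions, with more of the colonies remaining compact and rounded. The chondroitin-4-sulfate wells should resemble the untreated wells, with many branching, invasive structures. The information given does not fix the size of the reduction, but its direction should be consistent across the three experiments.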